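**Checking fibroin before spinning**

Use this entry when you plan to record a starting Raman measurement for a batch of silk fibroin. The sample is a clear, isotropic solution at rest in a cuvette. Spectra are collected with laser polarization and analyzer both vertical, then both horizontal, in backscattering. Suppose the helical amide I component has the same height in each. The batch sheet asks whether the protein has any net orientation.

1. **Note the sample's state.** In β-sheet-rich fibers such as recluse spider ribbon silk, helical amide I can look unpolarized while other helix-associated bands are polarized, leaving orientation unresolved. An isotropic solution has no preferred axis, so there is no net alignment for amide I to miss.

2. **Subtract the matching solvent spectrum and correct for instrument response.** Water contributes in the amide I region, and the optics may transmit the two polarizations unequally.

3. **Fit both amide I profiles together.** Keep peak positions, widths and shapes the same in each, so that their heights can be compared fairly.

4. **Calculate P = (I∥ − I⊥)/(I∥ + I⊥).** Use the helical peak heights and call vertical "parallel." The choice is arbitrary because there is no fiber. Equal heights give zero, as expected for molecules pointing in all directions.

5. **Accept the ordinary reading.** Further helix bands are unnecessary for this sample. With P near zero, enter "no net orientation" on the batch sheet and continue to spinning.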